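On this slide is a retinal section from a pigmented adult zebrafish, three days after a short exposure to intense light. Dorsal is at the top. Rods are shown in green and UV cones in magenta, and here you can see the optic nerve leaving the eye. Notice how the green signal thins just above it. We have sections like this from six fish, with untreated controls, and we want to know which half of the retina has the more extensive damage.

The zebrafish optic nerve leaves from the ventral half of the retina. That faded stretch can therefore be above the nerve and still mostly ventral. Split at the nerve, and you may get the rod answer backward.

So trace the entire curve, margin to margin, and mark the point halfway along it. Measure how much lesion lies on each side of that point, and divide by half the total length. Do this for rods, then again for UV cones, because their lesions can lean in opposite directions. Finally, compare the halves within each fish.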